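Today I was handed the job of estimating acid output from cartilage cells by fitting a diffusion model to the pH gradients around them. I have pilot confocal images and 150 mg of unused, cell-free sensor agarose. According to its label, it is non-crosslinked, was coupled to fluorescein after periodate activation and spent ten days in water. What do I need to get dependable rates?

My rates depend on the indicator staying put, yet that washing could leave around half the signal mobile, distorting the gradients I fit. I will fully dissolve the unused stock in 20 mL DMSO, precipitate with acetone, soak overnight in 200 mL acetone, then rinse, dry and recast it.

Clean washes cannot establish attachment, so I will photobleach spots in the gel and follow them for about 500 seconds, one for 1–2 hours. Regained intensity divided by lost intensity should remain indistinguishable from zero. Then I will collect fresh images to fit.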